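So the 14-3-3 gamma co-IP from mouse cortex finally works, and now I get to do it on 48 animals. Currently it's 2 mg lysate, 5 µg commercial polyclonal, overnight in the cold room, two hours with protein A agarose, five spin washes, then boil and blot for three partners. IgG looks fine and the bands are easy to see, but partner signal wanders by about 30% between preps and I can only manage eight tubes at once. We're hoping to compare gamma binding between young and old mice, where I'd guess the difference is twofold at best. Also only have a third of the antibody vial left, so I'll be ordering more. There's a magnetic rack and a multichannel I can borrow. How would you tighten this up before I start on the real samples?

Sort out the antibody first, because polyclonal lots differ. You need 240 µg for the animals alone, so order about 400 µg from one lot and compare it with your remaining vial. Confirm that it is gamma-specific, remembering that other isoforms will co-precipitate as heterodimers.

Then switch to protein A magnetic beads, since spin washes and agarose loss are likely sources of your scatter. Start with 25 to 50 µl per IP, keep the overnight incubation, and do four timed, cold washes using the multichannel if it fits the rack. Elute in a fixed volume at 70°C for 10 minutes. Pilot six replicates from one pooled lysate, aiming for under 15 to 20% variation. If magnetic beads recover less, use agarose in spin columns.

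Standardize dissection time and freeze-thaws, and include fresh phosphatase inhibitors, because most 14-3-3 binding depends on phosphorylation. Run blinded batches balanced for age and sex, each with an aliquot of pooled reference lysate. Eight batches of three young, three old, one reference and one IgG would fit your current capacity.

Use fluorescent detection in the linear range and normalize each partner to recovered gamma. Blot inputs too, since age may change abundance, and analyze log ratios with batch as a factor. With 24 per group, even 30% scatter leaves a twofold difference readily detectable, unless animal variation is much larger.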